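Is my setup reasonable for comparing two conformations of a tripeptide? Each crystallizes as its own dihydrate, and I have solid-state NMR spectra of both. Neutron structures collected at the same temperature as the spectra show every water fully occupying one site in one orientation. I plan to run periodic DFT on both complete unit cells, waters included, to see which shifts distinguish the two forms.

Yes, keep the waters. They become a problem when a few solution snapshots each capture a random hydration pattern that the experiment averages away. The resulting scatter masks conformational differences, which makes continuum solvent preferable there. Your waters occupy fixed sites, so their effects belong in the spectra.

Use identical settings for both cells, reference the shieldings, and subtract corresponding shifts, remembering that the differences include packing and hydration. Reports on solvent modeling are mixed, so verify the predicted differences against your two spectra.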